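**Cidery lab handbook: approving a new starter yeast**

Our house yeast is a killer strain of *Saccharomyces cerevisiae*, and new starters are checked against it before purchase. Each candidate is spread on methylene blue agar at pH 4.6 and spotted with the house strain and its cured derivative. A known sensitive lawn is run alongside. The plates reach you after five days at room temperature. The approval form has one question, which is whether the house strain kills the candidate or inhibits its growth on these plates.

Score these plates today by clearing and staining. Those signs fall short when the question is whether a yeast responds at all, because a lawn can survive and later form a white halo rich in elongated cells. That question needs longer incubation and microscopy. The form asks only about killing and inhibition, so the ordinary reading answers it.

1. Check that the house strain killed the sensitive lawn. If it did not, repeat the batch, because a negative could simply mean that the toxin was inactive.
2. Check that the lawns grew normally beside the cured derivative. This separates the toxin's effect from competition with a neighboring colony.
3. Measure any clear zone on each candidate from the edge of the spot, since clearing shows inhibited growth.
4. Note any blue rim separately, since dead cells retain the dye.
5. Enter "killed or inhibited" if either sign is present. Otherwise, enter "no killing or inhibition detected at day five; morphology not assessed." This wording tells later readers exactly what was tested.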